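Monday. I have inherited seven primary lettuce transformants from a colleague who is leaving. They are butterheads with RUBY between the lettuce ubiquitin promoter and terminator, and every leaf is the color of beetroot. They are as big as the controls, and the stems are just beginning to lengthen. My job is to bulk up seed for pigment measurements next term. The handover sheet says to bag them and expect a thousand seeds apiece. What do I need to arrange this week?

I need pollen donors first. With this cassette, such uniformly red plants may give me only 0–50 selfed seeds each, apparently because they are male sterile. Neither their size nor yellow pollen should reassure me. I'll reserve the wild-type controls now and sow staggered replacements for late flowers. From the very first bloom, I'll wipe wild-type pollen onto the red plants' stigmas, tag those heads and collect them about two weeks later, leaving the rest to self. Even then I should promise only tens per line. Real bulk seed would call for a weaker cassette.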